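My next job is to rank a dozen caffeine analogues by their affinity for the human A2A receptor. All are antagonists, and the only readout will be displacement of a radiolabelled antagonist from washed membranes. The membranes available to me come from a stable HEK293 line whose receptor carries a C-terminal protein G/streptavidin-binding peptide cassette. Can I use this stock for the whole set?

I would worry about this construct if I were measuring agonist potency. In stable HEK293 lines, it needs roughly 20 to 30 times more agonist for half-maximal cAMP than the N-terminally tagged version does. But my job consists entirely of antagonists competing for a binding site. The construct keeps tight antagonist binding, and nothing in my assay requires it to signal, so recloning would gain me nothing. I will determine the radioligand's Kd, run the displacement curves with the usual nonspecific binding controls, and calculate Ki values using these membranes.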